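Picture an antibody stain that traces a fluorescent reporter perfectly. You might declare the reporter faithful to its gene. But if it carries a leftover piece of the natural protein, the antibody may be binding the reporter itself, and the match is guaranteed.

Or picture two antibody-based surveys of where a transcription factor binds DNA. Both can overlook the same occupied sites, possibly because neighbouring proteins obstruct them. In each story, the confirming test is exposed to the very error it was supposed to catch.

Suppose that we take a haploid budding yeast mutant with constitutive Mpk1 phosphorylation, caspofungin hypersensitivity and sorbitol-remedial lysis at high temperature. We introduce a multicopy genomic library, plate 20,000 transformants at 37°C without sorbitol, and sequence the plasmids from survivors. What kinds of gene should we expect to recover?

Wall-building enzymes, you'd think. But our three phenotypes are related just as those paired tests were. Each reports wall stress, whatever its origin. Excess turgor from retained glycerol produces them all, even with an apparently fortified wall. You might therefore recover FPS1, the glycerol export channel, and discard your best clue as irrelevant.

So classify the mutant before predicting its suppressors. Follow lysis in 150 µg/ml Zymolyase 20T, with wild-type and no-enzyme controls. Assay intracellular glycerol without stress. Knock out both GPD1 and GPD2, and retest. Rapid digestion, normal glycerol and persistent phenotypes favour wall biogenesis. If digestion is slow, glycerol is high and the knockouts bring relief, look to glycerol homeostasis.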